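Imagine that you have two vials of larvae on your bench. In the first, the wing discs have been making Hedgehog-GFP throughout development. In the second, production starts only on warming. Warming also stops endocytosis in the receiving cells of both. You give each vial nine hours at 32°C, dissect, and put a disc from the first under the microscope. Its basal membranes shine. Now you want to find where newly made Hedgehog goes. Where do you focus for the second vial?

Most of us would leave the focus alone. But consider what that first disc contained before you warmed it. It already had a gradient. Those shining membranes might hold old protein that moved, or they might reflect how much more protein the tissue has made.

The second disc started almost empty, and it will look different. Expect separate dots, more of them toward the apical end, some along the basolateral surfaces, and no basal coating. The block is the same, but the history of expression changes the picture.

So scan from the lumen to the base, about every half micrometre. Turn the stack sideways, and only then choose your planes. Use an uninduced disc to decide what counts as a dot, and an unblocked disc to see what the block changed. Add phalloidin, because a dot can sit on the cell surface.

Treat the apical preference as a qualitative expectation to check in your own side views. And remember that finding where a protein collects does not tell you which path it took.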